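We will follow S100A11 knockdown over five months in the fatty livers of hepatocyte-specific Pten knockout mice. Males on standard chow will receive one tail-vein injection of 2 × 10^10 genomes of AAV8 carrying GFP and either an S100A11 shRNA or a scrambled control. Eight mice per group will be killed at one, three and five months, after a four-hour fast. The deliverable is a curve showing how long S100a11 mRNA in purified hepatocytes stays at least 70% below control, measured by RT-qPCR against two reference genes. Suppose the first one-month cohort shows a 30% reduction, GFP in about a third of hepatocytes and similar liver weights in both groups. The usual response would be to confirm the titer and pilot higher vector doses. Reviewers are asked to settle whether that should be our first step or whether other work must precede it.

A 30% reduction with a third of hepatocytes transduced implies about 90% knockdown in each green cell, if GFP marks the cells that matter and they started with ordinary S100a11 levels. That argues against a weak hairpin, and leaves little room for contaminating cells to be masking the effect. At that potency I need nearly 80% coverage to reach the target.

Is the dose enough to explain the shortfall? Assuming 10^8 hepatocytes, I am injecting 200 genomes per cell, but only a small fraction become active templates, and near-complete AAV8 transduction typically takes around 10^11 genomes or more. Partial coverage at 2 × 10^10 is unsurprising.

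My real concern is that Pten-deficient livers grow and turn over, so I could be seeing episome loss after good initial delivery. Falling from 90% to 33% would need at least a 2.7-fold expansion in cell number, or replacement of nearly two thirds of the transduced cells, within a month. That is about 3% a day, and dilution would have to be faster if cells carried several copies. Age is not given, but tail-vein dosing implies mice past the fastest postnatal growth, and much of this model's enlargement comes from cell size and fat. Such rates seem unlikely. Slower loss could matter by five months, but that is what the curve is meant to measure.

Could the hairpin be eliminating its host cells? Similar liver weights do not exclude that, since regeneration preserves mass. However, specific loss should leave fewer green cells than in the scrambled group, and I read the coverage as similar in both. General shRNA toxicity is mainly a concern at much higher doses.

I am fairly confident that no other work needs to come first. I would confirm the titer and pilot 1 × 10^11 and 2 × 10^11 genomes of both vectors, measuring serum ALT because escalation raises the risk of shRNA toxicity.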